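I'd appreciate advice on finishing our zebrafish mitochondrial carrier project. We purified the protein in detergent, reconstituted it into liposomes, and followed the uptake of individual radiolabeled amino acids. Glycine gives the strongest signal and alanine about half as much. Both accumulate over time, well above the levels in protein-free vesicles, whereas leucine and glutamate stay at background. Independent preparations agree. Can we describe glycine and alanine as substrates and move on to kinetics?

Measure initial uptake rates for both amino acids, because your data already support treating them as substrates and reliable kinetics depend on sampling the linear phase.

This pair does deserve suspicion when the evidence is a small rise in melting temperature. At 10 mM, either can stabilize a carrier in detergent by up to about a degree without being recognized, and carriers with unrelated substrates are then needed for comparison. You followed labeled molecules into vesicles, however. Your conclusion does not rest on thermal stability, so you need no such panel.

1. Take early time points to find the interval over which uptake is linear.
2. Within that interval, vary the external substrate from well below to well above half-saturation, holding the internal composition constant.
3. Subtract the matching protein-free values and normalize to the amount of incorporated carrier.
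4. Fit v = Vmax[S]/(Km + [S]), estimating uncertainty from independent reconstitutions.

Report that the carrier transports glycine and alanine in liposomes, and use Vmax/Km to compare how efficiently it handles them.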